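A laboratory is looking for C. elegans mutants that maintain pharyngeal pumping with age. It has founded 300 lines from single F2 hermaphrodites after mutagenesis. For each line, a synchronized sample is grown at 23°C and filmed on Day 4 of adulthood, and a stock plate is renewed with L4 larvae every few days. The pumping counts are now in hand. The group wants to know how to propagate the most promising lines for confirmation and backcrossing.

The breeding procedure follows from asking which animals must pass on the mutation.

Expected recovery is R = N × p × b, where N is the number of parents, p is the fraction producing viable offspring, and b is the mean viable brood among those that do. A hermaphrodite makes a fixed supply of sperm and has used most of it by Day 4, so both p and b are then small.

If selected Day 4 animals are the only source of a mutation, that decline threatens the screen. Young males are then needed, and recovery can be improved by giving 25 µM FUdR from 48 to 72 hours after egg preparation at 23°C, followed by drug-free plates.

Here, however, every line has a stock plate renewed with larvae. A mutation that was homozygous in the founder is carried by the stock as well as by the filmed sample. The parents can therefore be young animals with a full sperm supply, for which p is normally near one and b is ample. The fertility of the filmed worms never enters the calculation, and a pulse would add nothing to recovery.

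Ordinary propagation is therefore correct.

1. Rank the lines against age-matched wild type filmed in the same session.
2. Pick several L4 hermaphrodites from each promising stock onto separate seeded, drug-free plates, and let them self-fertilize.
3. Retest synchronized descendants on Days 4 and 5. Keep sublines that breed true, since a founder may have been heterozygous.
4. Test young adults with a food stimulus giving half-maximal pumping, to exclude lines that pump faster at every age.
5. Measure lifespan and self-reproductive span to identify generally delayed aging.
6. Freeze the confirmed lines, and backcross them using young animals from the stocks.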